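Dear colleague,

What we think we have stopped has often only been reduced. In reaching experiments, people learn to compensate for a rotated cursor, and are then told to stop aiming so that their unconscious adaptation can be measured. They probably keep aiming slightly, which can make unconscious learning look improved when it isn't. Any control that relies on an unverified stop runs this risk.

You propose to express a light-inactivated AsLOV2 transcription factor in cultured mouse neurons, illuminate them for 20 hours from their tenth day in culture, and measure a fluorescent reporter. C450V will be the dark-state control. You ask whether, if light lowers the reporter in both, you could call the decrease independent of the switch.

That would treat a disabling change as absolute, so that anything leaking through gets another explanation. Your mutation is the instruction to stop, and continued light sensing is the lingering aim. Summed over 20 hours, it could persuade you to abandon a working tool.

You couldn't draw that conclusion. In HEK293T cells, C450V can still switch about twentyfold overnight, against about 150-fold for wild type. Others' results are mixed, so for neurons this is a suspicion to test. Include the factor without AsLOV2: if it stays steady while C450V falls, suspect residual switching. And make Q513L your first-choice dark control, accepting it only if, after background subtraction, its lit and unlit outputs both resemble the parent's in darkness.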